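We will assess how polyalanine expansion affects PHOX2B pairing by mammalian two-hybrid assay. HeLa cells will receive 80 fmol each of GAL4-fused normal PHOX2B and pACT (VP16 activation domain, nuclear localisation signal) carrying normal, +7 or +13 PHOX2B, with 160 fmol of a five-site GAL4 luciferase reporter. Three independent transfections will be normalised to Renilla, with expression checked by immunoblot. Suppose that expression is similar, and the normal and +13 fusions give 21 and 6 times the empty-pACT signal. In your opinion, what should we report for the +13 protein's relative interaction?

Polyalanine-expanded PHOX2B can remain partly in the cytoplasm, and an immunoblot of total protein would not reveal this. Since the reporter is nuclear, poor import could resemble weak binding. To explain this result by itself, however, it would have to remove roughly three quarters of the available nuclear fusion, assuming a proportional response. The usual mislocalisation is partial, and pACT supplies an additional nuclear localisation signal outside the expanded tract. It could affect the exact figure, but it is unlikely to account for so large a fall.

The comparison is otherwise well matched, with the same bait, equal molar plasmid amounts, similar expression and Renilla normalisation. Empty pACT sets the background at 1, so the relative interaction signal is (6 − 1)/(21 − 1), or 25%.

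I would report that +13 PHOX2B retains about a quarter of the normal two-hybrid interaction with normal PHOX2B, giving the 21-fold and 6-fold values with their spread across the three transfections. Pairing is substantially weakened but still detectable.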